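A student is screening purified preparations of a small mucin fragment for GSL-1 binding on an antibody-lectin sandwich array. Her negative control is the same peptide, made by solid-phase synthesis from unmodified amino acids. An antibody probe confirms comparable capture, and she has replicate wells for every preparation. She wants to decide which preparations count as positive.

When can a galactose-free control mislead?

Yeast glycoprotein showing only high-mannose N-glycans can bind ECL, GSL-1 and EEL, with the first two sometimes exceeding their signals on galactosylated protein. The resulting cutoff hides real positives. Findings vary between labs, so check your control against buffer-only spots.

Does that concern apply to her peptide?

It does not, because a peptide synthesized from unmodified amino acids carries no glycans.

How should she proceed?

She should keep the control and call preparations GSL-1-positive above its replicate mean plus three standard deviations.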